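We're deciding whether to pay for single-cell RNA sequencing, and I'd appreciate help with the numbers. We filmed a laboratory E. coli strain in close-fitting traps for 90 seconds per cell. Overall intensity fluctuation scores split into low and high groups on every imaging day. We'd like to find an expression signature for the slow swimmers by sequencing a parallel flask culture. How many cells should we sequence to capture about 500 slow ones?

You need roughly 500/f usable cells, where f is the fraction that stays slow. Your low group may overstate f, because trapped swimmers can drop into long quiet intervals and then recover. You could budget for a subpopulation that barely exists.

First, reanalyze each trap's mean brightness with a rolling 5-second standard deviation, divided by the empty-trap standard deviation. Look for cells that change levels.

Pool these values, weighting cells equally. If two modes emerge, fit two Gaussians and cut where the weighted densities cross. Estimate f as the proportion of all cells spending over 90% of their windows below that cut. The 90% is untested, so try neighboring values. Keep the average time spent slow out of the budget formula.

Next, trim the recordings and recalculate. If f is still falling at 90 seconds, 500/f is only a minimum, and you should film longer before ordering. Resample cultures and cells, and budget from the lower end of the interval for f.

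Finally, compare the persistent cells with nonmotile controls and track unconfined cells, since your flask culture never experiences the traps.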